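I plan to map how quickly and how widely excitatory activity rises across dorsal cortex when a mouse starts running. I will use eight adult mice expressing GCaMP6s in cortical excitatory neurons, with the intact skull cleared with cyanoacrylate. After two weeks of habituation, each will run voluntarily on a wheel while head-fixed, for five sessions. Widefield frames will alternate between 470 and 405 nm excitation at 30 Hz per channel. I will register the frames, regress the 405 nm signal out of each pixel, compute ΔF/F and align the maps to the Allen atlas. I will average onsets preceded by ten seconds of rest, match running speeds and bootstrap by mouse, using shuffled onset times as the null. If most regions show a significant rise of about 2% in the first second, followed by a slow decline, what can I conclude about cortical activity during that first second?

A rise of 2% is small enough that changes in blood absorption could contribute much of it, and running alters the vessels across dorsal cortex within about the first second. Shuffled onsets will show that the signal is tied to running, but vascular changes are tied to running too. Speed matching and bootstrapping by mouse cannot remove an artifact that every mouse shares.

Bleaching is an unlikely explanation because it should not produce a rise specifically at onset. Registration handles most lateral movement, and the intact skull limits the rest. The excitation light is visible to the mouse, but it flickers throughout rest as well, so it supplies no new onset cue, although pupil dilation could add some visual drive.

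The harder problem is the 405 nm channel. I chose it because GCaMP is nearly insensitive to calcium there, but hemoglobin absorbs it far more strongly than 470 nm light. It therefore samples a different depth and mixture of vessels, and also excites more autofluorescence from skull and glue. One coefficient per pixel may not fit both rest and running. If dilation darkens the violet channel and I subtract too much, I will manufacture a widespread positive signal. Any residual inverse calcium response at 405 nm would distort the amplitude further.

The raw traces can help. Increased blood volume should darken the 470 nm signal, so an early rise before correction would favor calcium, whereas a rise appearing only afterward would be suspect. That is not decisive, since some surface vessels can constrict during running. Nor does the slow decline settle anything, because both GCaMP6s and blood flow are slow. The indicator also blurs onset timing, and fluorescence from long axons and dendrites means a bright region need not contain more firing cell bodies.

I think a real, broad increase is likely, but this result alone would establish only a widespread rise in corrected fluorescence, leaving its neural extent and speed uncertain. I will keep the design, inspect both raw channels, and add a few mice expressing GFP in excitatory neurons at similar brightness, processed identically. I will claim increased excitatory calcium activity only in the regions and time bins where the GCaMP response clearly exceeds theirs.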